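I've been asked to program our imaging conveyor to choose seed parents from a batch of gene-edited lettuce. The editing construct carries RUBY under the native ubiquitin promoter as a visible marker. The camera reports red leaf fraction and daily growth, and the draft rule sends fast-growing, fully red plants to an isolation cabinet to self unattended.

That rule favors the likeliest seed failures. Fully deep red plants with this promoter may grow fast and bear yellow pollen, yet self only about 0–50 seeds, seemingly because they are male sterile. I'll make full redness trigger hand pollination instead. We'll stagger wild-type sowings, wipe their pollen onto stigmas from the first flower, and harvest tagged heads after two weeks. Evidence is limited, so I'll log filled seed against color. Our next construct should use the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator.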